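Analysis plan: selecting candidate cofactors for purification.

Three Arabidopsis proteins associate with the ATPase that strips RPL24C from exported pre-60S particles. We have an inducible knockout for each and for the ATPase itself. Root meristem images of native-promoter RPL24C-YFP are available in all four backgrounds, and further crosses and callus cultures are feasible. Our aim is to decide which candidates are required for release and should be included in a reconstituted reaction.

**Primary outcome.** Selection will rest on cytosolic gain of YFP-NOG1-1, introduced as the only YFP reporter in each knockout. Its normally nucleolar location makes retention outside the nucleus easy to see. Its dependence on RPL24C removal is inferred from yeast.

**Existing images.** RPL24C-YFP will not be used to exclude candidates. Its cytosolic signal starts high and declines during a block, even as the particle-bound pool increases. Requiring a rise would discard real cofactors.

**Measurement.** We will first verify low cytosolic fluorescence in uninduced roots and nuclear retention under 10 µg/mL leptomycin B. Induced and control meristems will be imaged on day three at fixed settings, with the ATPase knockout as the positive control. Each root's score will be its mean cytosolic intensity minus background. Because imaging support is sparse, the threshold will be set from variation among control roots.

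**Decision rule.** Candidates above threshold will proceed to sucrose gradients of callus harvested six days after induction, since other maturation defects could also move the reporter. We will purify those whose knockout enriches RPL24C, NOG1-1 and BUD20 in cytosolic 60S fractions, measured by mass spectrometry normalized to total signal.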